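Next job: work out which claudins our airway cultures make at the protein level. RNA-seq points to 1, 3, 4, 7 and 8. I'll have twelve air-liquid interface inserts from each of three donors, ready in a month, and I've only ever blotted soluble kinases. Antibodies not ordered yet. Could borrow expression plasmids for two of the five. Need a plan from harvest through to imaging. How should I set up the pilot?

I would blot all five claudins from two inserts per donor and stain a third, keeping nine for follow-up. Use this month to test the antibodies.

Order ones with knockout validation or cross-reactivity data, especially for claudins 3 and 4. Borrow both plasmids and make transfected and empty-vector 293T lysates, testing every antibody against them. Caco-2 lysate is a useful positive for 1, 3, 4 and 7, and kidney for 8.

- To harvest, record TEER, wash off mucus with warm PBS for 10 minutes, then rinse cold. Scrape each 12 mm insert into 100 µl of 1% to 2% SDS in Tris with protease inhibitors, since mild detergents can leave junctional claudins in the pellet. Sonicate, measure by BCA and freeze aliquots.
- Heat in reducing sample buffer at 70 °C for 10 minutes, as boiling can aggregate membrane proteins. If bands smear, try 37 °C for 30 minutes.
- Load 10 to 20 µg on 4 to 20% gels. All five monomers run at roughly 18 to 23 kDa, so give each its own set of lanes.
- Transfer to 0.2 µm PVDF in 20% methanol buffer at 100 V for 60 minutes, cold, and image a total protein stain.
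- Block in 5% milk, incubate in primary overnight at 4 °C, starting around 1:1,000, and use HRP secondary at 1:10,000. Capture several unsaturated ECL exposures of the whole lane.

For staining, fix in methanol at −20 °C for 10 minutes, cut the membrane into pieces and pair each claudin with ZO-1. Take confocal stacks, because claudins 1 and 7 are often largely lateral.

Call a claudin present when a monomer band agrees with the staining, but don't compare abundance across antibodies. Endogenous claudins can occasionally run several times higher than a transfected control, probably as oligomers that survive SDS. If you see mainly a high band, test whether it falls with knockdown before accepting or dismissing it. Claudin-8 is the likeliest to be faint. If its positive control works and your cultures are blank, pool inserts for a membrane fraction, with targeted mass spectrometry as the fallback.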